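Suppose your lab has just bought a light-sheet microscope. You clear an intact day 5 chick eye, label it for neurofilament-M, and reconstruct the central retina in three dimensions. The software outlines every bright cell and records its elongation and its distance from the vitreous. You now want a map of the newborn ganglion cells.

Better optics cannot make that label specific. Every class of retinal neuron passes through a spell of expressing neurofilament-M and RA4. Your shape and distance filters fail as well, because amacrine and horizontal precursors make the same inward journey. So stain another eye for Islet1 and Prox1, check antibody penetration, and map cells with Islet1 but no Prox1. That works through roughly day 6. At that age, or in eyes pushed to mature early, also discard choline acetyltransferase-positive cells, since cholinergic amacrine cells would otherwise slip through.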